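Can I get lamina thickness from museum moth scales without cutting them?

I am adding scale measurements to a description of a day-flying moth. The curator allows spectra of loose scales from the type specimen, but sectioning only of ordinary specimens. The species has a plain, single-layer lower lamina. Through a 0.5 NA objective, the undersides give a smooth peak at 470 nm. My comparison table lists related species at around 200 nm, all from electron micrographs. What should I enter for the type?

Most people would solve d = λ(m + ½)/(2n·cosθ) and enter the result, but that probably overstates what a micrograph would show. In nymphalid butterflies, reflectance features tend to occur 40–80 nm to the red of section-based predictions, which inflates optical thickness by 20–25 nm. The reason is unknown. Section tilt is far too small, and correcting for metal coating works in the wrong direction.

With m = 1, n = 1.56 and an average cosθ of 0.975 for your objective, you get about 232 nm. Subtracting the excess gives a provisional 207–212 nm, so your moth may be much closer to its relatives than it first seems.

That subtraction is only a starting guess for a moth, and even butterfly labs report mixed results. Use the ordinary specimens to test it. Take spectra from scales of differing thickness, section them edge-on, fit a constant thickness offset, and verify it on a few additional specimens. Apply your own offset to the type, and label the entry as a calibrated optical estimate.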